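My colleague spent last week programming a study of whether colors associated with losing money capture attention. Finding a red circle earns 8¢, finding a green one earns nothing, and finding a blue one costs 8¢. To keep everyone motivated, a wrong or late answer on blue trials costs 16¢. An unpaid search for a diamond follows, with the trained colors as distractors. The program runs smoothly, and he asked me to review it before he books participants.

Finding blue saves 8¢ compared with missing it, so attending to blue is rewarded. Make wrong and late answers worth zero for all three colors. Let correct blue answers lose 10¢ on 80% of trials and win 10¢ on 20%, with red the mirror image. Leave these rules unexplained, and most participants will keep trying. Offset blue's modestly lower accuracy by always presenting the color answered correctly least often. Afterward, ask what determined payment, since blue capture concentrated among those mentioning color would suggest they spotted it and held back.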